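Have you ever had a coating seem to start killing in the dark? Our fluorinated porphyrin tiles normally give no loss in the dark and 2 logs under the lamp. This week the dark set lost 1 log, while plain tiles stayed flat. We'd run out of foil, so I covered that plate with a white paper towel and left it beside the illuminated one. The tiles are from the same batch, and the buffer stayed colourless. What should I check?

Your dark plate was almost certainly getting light. White paper towel transmits plenty, and even a fraction of the lamp's dose could give 1 log. Flat plain tiles fit that, and the unchanged batch and colourless buffer make new dark toxicity less likely.

- Put a light meter under the towel where the plate stood for a quick check.
- Repeat with coated and plain tiles under foil or in a lightproof box at the same temperature, alongside a towel-covered set. Killing only under the towel settles it.
- If killing persists in true darkness, test tile-soaked buffer on cells in the dark for invisible leachate, and check that cells aren't sticking to the tiles.

Keep sampling and plating in dim light, and don't use this week's dark counts to correct your results.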